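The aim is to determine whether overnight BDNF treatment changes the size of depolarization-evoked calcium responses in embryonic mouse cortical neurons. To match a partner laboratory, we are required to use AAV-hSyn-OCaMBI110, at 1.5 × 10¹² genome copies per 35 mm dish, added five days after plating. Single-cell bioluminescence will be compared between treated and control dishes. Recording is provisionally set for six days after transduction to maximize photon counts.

Recording will move to day 4 after transduction, with BDNF added the evening before. Under these conditions, fluorescent puncta of Orange CaMBI 110 are widespread by day 5, and the neurons bearing them emit little bioluminescence and do not respond. The provisional date would thus sacrifice usable cells. BRIC with 100 µM diphenylterazine would otherwise be preferred for its larger responses and lack of puncta, but the collaboration fixes the sensor.

Eligibility will be decided from fluorescence images alone, because puncta can occur on day 4 as well. An analyst without access to traces or treatment labels will score each neuron as diffuse or punctate. Only diffuse neurons will be analyzed, whether or not they respond. For each group, we will report punctate cells as a fraction of all cells scored.

Dishes will receive 100 µM furimazine, followed after baseline imaging by potassium to about 30 mM final. Each response will be calculated as (peak − baseline) / baseline after background subtraction, then averaged by dish.

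Any dim preparation with widespread puncta will receive no further incubation. We will replace it with a fresh culture and record both groups earlier.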